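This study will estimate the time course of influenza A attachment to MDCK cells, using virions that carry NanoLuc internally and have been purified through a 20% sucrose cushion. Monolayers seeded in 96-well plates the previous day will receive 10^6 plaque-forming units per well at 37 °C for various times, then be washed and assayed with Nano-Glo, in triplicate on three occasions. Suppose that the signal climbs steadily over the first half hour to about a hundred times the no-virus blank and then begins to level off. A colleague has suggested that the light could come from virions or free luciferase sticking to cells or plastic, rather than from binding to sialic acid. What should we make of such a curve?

Your colleague is right that the no-virus blank can't reveal sticking, since it contains no luciferase, and nonspecific adsorption can also rise and level off. The question is how much material could take that route.

Free NanoLuc is a small, soluble protein that barely sediments under conditions that pellet virions, so the cushion should leave most of it behind. Pelleting or thawing may release a little, and some labelled vesicles may copurify, but these must then survive the washes. Sucrose carried over is harmless once diluted. As for the plastic, the monolayer covers most of the floor, and overnight culture in serum will have coated the wetted walls with protein. Meanwhile, MDCK cells offer abundant sialic acid to virions carrying hundreds of haemagglutinin trimers, whose multivalent grip withstands washing. To overturn your reading, residual enzyme and incidental sticking would have to rival that efficient binding, and they are much more likely to be a minor background.

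The incubation temperature matters more for the curve's shape. At 37 °C, neuraminidase releases some virions while endocytosis takes others in, and the detergent in Nano-Glo exposes luciferase from both surface and internalized particles. You are therefore measuring net cell-associated virus, although the internalized particles did attach first. If the virus also encodes NanoLuc, new synthesis should contribute little in the first half hour but could matter over subsequent hours.

I would read the curve as predominantly sialic acid-dependent attachment, with uptake following, and with accumulation slowing after about 30 minutes. The bend needn't mean that receptors are saturated, since release and depletion of virus near the monolayer can also produce it. Go ahead as planned. Sialidase-pretreated cells and medium-coated, cell-free wells would cheaply put a number on your colleague's concern, and I expect both to give much less light.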